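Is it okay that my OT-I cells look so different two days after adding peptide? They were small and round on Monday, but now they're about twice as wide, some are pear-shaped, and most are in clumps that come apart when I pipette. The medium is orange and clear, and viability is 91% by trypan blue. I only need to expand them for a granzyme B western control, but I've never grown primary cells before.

Yes, that's just how healthy OT-I cells should look two days after peptide. Activated T cells grow into large blasts, become pear-shaped as they crawl, and stick together in loose clumps. Your 91% viability is good, and clear orange medium simply means they're metabolizing.

They're about to divide very quickly, so feed them today. Spin at 300 g for five minutes to remove the peptide and resuspend at about 0.5 million cells per mL in RPMI with 10% FBS, glutamine, antibiotics and 50 µM beta-mercaptoethanol, which mouse T cells need. Add IL-2 at around 100 U/mL (human or mouse both work). Count daily and split back to that density with fresh IL-2, keeping them below about 2 million per mL, because a crowded culture can turn yellow and crash overnight. They won't need more peptide, and it's normal for the clumps to loosen.

Harvest around day 5 or 6, when granzyme B should be abundant and the culture will be mostly CD8 T cells, even if you started from whole spleen. Wash twice in cold PBS to remove serum, then lyse on ice in RIPA with protease inhibitors, using about 100 µL per 5 million cells. Loading 10 to 20 µg should be plenty, and the band runs at roughly 30 to 35 kDa.

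Freeze a few spare washed pellets at -80 °C while you have them, and you'll have a positive control for future blots without growing more cells.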